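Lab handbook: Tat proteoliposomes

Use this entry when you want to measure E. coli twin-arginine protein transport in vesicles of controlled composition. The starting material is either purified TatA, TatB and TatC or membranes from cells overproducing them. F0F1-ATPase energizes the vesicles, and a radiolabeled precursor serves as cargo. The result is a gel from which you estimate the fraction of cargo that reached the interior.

1. Obtain purified E. coli MPIase before starting. TatABC, phospholipids and F0F1 are essentially inactive without this glycolipid, which seems to recruit precursors. Even extracts of active membranes need it added back.
2. Leave cdsA under native control in source strains, so that MPIase can rise with TatABC overproduction.
3. Sonicate 13 mg of E. coli polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol. Dissolve in 5% octyl glucoside, which is compatible with activity, for 15 minutes on ice.
4. Begin detergent removal by stirring with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C.
5. Add 1 µM F0F1, 100 µg each of TatB and TatC, and 100–1,000 µg of TatA. Titrated octyl glucoside membrane extract can replace the Tat subunits.
6. Mix for at least three hours at 4°C to form vesicles. Remove the beads and spin for one hour at 170,000 × g.
7. Make donor liposomes with MPIase and dioleoylglycerol, each at 25% of phospholipid. Dioleoylglycerol stabilizes the proton motive force and blocks spontaneous insertion, but cannot substitute for MPIase.
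8. Combine proteoliposomes and donors 4:1 by phospholipid, giving about 5% each. Fuse by freezing, thawing and sonicating three times, then extrude at 0.4 µm.
9. Supply precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C.
10. Destroy external cargo with 0.5 mg/mL proteinase K for 20 minutes at 25°C, then precipitate with trichloroacetic acid.
11. Divide protected signal by input, correcting for loading. Include full-length precursor, because transported protein may remain uncleaved.
12. Check that protection disappears when you omit MPIase, TatABC or F0F1, add a protonophore, digest in detergent, or use a twin-lysine signal. Cosedimentation cannot distinguish binding from transport.

Expect modest signals. Support comes from one laboratory and two substrates, so run these controls for every new cargo and treat 5% as a starting dose.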